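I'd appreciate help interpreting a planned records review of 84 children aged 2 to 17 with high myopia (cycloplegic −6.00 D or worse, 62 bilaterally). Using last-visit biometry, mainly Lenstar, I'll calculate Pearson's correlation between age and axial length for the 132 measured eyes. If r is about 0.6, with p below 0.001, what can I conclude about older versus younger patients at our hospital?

Fellow eyes share an age and usually have similar lengths, so your 132 eyes are not independent, and the p value will be too small. However, even if they counted as only 66 observations, r = 0.6 would give t of about 6, still well below p = 0.001, with a rough 95% interval of 0.4 to 0.75. Resampling by child will give you an appropriate interval to report without changing the finding.

You can conclude that, among your hospital's highly myopic children, older patients tend to have longer eyes than younger ones. The association is moderately strong, with age accounting for about 36% of the variation in axial length.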